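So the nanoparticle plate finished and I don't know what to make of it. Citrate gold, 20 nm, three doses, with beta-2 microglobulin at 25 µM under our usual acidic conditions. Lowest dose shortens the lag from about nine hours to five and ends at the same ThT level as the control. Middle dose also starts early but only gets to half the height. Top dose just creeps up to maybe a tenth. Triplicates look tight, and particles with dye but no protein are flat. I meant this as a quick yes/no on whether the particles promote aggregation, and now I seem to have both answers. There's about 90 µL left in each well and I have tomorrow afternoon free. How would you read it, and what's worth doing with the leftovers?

My best bet is that the particles promote aggregation and the falling plateaus are mostly optical. Gold absorbs both ThT's excitation and emission light and quenches nearby dye, so trust the earlier onset more than the heights. Your flat blank only shows that the particles don't create signal.

The top dose could really contain fewer fibrils, if the particles divert protein into amorphous clumps. Simple monomer depletion is less likely, since at typical nanomolar concentrations they can coat themselves with only a small fraction of your 25 µM protein.

Tomorrow, keeping one well per condition untouched, I would do this:

1. Look at the wells and take absorbance spectra from 400 to 750 nm. Absorbance above about 0.1 at your ThT wavelengths matters, and a blue colour or sediment means the gold has clumped, as citrate particles often do in acid.
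2. Mix and pool two control wells, then split into four 40 µL portions. Add gold at each dose, or blank diluent, in equal volumes and read immediately. If the signals fall to roughly full, half and a tenth, interference explains the plateaus. A smaller drop leaves it open, since gold incorporated during growth may quench more.
3. Spin 50 µL from two wells per gold dose at about 16,000 g for 30 minutes, along with some spiked control. Compare supernatants with uncentrifuged material by SDS-PAGE, neutralising before loading. Equally depleted supernatants mean similar conversion, while more soluble protein at the top dose suggests real inhibition.
4. Make negative-stain TEM grids from the control and top dose, using about 5 µL each, because pelleting cannot distinguish fibrils from clumps. Without TEM, compare how well each seeds fresh protein at 5%, with a gold-only control.

Also normalise each curve that plateaus and compare half-times. For now, you can report faster onset at the lower two doses. In any repeat, include particle-free supernatant from the gold stock to rule out a citrate or pH effect.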